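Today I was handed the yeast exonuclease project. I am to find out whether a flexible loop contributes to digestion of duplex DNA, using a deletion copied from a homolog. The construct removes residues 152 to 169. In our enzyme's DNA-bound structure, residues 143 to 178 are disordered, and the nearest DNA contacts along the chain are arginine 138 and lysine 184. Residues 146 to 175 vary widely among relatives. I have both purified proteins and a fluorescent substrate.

Borrowed boundaries cause trouble when they take out an ordered hinge residue that contacts the substrate. The whole loop then gets credit for the work of one side chain. If that were possible here, I would need an interior deletion, a boundary add-back and an alanine mutant to tell the two apart.

But this cut leaves nine disordered residues on either side, and both endpoints fall in variable sequence. The arginine and lysine that touch DNA are farther out still, and both remain. I already have an interior deletion, with no missing boundary contact to restore. The ordinary comparison with wild type will answer the question.

First, I will confirm the construct by sequencing and measure both protein concentrations in the same way, checking purity on a gel.

Second, I will compare their size-exclusion profiles and melting curves, since a misfolded protein would tell me little about the loop.

Third, I will titrate both enzymes side by side over about a thousandfold range, holding substrate, buffer, temperature and time constant. I will include a reaction without enzyme and repeat the series independently.

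Fourth, I will choose a level of digestion well below the plateau and read off how much of each protein reaches it. Dividing the mutant amount by the wild-type amount gives the size of the defect.

Fifth, I will take that ratio at face value. If a folded mutant consistently needs more enzyme, the loop's body probably contributes. If the ratio is near one, these eighteen residues are dispensable in this assay.

My write-up will give the exact endpoints and restrict the conclusion to this enzyme on duplex DNA. I need no further cloning, so I can start the protein checks tomorrow.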